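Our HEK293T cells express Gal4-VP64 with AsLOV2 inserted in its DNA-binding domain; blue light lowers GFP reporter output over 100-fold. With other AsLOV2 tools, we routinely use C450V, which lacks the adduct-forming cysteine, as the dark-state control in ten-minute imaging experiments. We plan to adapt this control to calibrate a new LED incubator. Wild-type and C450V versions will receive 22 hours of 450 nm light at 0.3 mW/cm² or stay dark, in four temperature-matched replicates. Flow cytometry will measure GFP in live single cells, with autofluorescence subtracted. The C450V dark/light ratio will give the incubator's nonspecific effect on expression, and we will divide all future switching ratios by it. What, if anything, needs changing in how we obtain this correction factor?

The correction works only if C450V experiences the incubator's general effects without responding to light itself. Heating is covered by temperature matching, and dead cells and autofluorescence by the cytometry. GFP bleaching and medium photochemistry belong in the factor I want to measure.

That leaves the mutant. It cannot form the cysteine adduct, but it still binds flavin and absorbs blue light. How often? At 450 nm, 0.3 mW/cm² is about 7 × 10¹⁴ photons per cm² per second. With a flavin cross-section near 5 × 10⁻¹⁷ cm², each molecule is excited about every 30 seconds. That is roughly 20 excitations in ten minutes at this intensity, but 2,600 in 22 hours.

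Without the cysteine, excited flavin can still take an electron from nearby residues or cellular reductants and form the neutral semiquinone. This protonates N5, as adduct formation does, and can drive the same conformational change, although labs report mixed results on whether C450V still switches. Even a 1% yield would mean one conversion per molecule every hour or so, faster than I'd expect the protein to turn over. Reoxidation opposes this, but I don't know its rate here. The flavin could also generate reactive oxygen right inside the DNA-binding domain. Ten-minute experiments with other tools exclude neither effect.

Would partial switching matter? If C450V output fell threefold through its own photochemistry, I would blame the incubator and report a true 100-fold switch as 33-fold, carrying that error into every future result. Replicates would only reproduce it, and the wild-type comparison could not separate the causes. I haven't measured such a response, but I can't assume it away.

I'll therefore take the correction factor from the dark/light ratio of Gal4-VP64 with no LOV insert, using the same reporter, medium, illumination and four replicates. I'll match its dark GFP output roughly to the switch's, so that reporter saturation doesn't hide a nonspecific loss.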